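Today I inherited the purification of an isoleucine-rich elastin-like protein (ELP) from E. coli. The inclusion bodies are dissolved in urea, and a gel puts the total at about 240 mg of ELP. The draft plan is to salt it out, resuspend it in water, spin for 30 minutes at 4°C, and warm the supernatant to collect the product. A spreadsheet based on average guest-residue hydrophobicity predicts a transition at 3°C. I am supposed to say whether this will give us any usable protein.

I should start with a 2-minute cold spin in water and lengthen it only if contaminants remain. The spreadsheet makes it look as though everything will pellet at 4°C, but aggregation can stretch over ten degrees or so. Near its beginning, most ELP can stay in the supernatant. Longer spins lose more, probably by collecting more early aggregates, which even a clear solution can contain.

First I will remove the urea by precipitating with the lowest effective ammonium sulfate concentration, trying 0.4 M, and draining the pellet. Keeping urea for solubility is tempting, but 4 M can push the transition beyond 50°C and defeat the warm step. I will resuspend in about 7.5 ml of cold water per gram of pellet.

At that working concentration, I will find where aggregation starts and ends by dynamic light scattering, going up from 0°C in 2°C steps and reading sizes only as trends. If it is already complete at 4°C, a short spin is unlikely to help.

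Next comes the choice that matters most. I will spin aliquots at 17,000 g and 4°C for 2, 5, 10, 20 and 30 minutes, checking their temperatures afterward. Gel densitometry of both fractions, corrected for dilution and volume, gives loss = pellet ELP / (pellet ELP + supernatant ELP). The batch gets the shortest spin that clears contaminants.

Supernatant mass is input × (1 − loss). For now I will assume 80% recovery after a brief spin, or about 190 mg, against 65% after half an hour, or about 155 mg. Those allowances rest on one construct, so my aliquots must replace them.

Finally, I will warm the supernatant past the transition, trying 30 minutes at room temperature, and spin for 20 minutes at 25°C. After redissolving the pellet cold, I will check purity by gel and nucleic acid by A260/A280.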